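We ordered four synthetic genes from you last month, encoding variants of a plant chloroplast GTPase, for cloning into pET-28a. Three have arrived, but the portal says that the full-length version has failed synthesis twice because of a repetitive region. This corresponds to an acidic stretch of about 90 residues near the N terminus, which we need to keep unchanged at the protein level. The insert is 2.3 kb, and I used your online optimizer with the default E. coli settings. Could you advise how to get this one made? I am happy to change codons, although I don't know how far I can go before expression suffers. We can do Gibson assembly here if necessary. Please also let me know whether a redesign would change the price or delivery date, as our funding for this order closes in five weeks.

I recommend recoding just the acidic stretch, since default optimization tends to reuse favoured codons and create repeats. Mix GAA/GAG and GAT/GAC irregularly, vary the intervening codons, and aim for 40 to 60% GC without repeats over about 15 bases. E. coli handles all four codons well, so expression is unlikely to suffer. Keep the first 15 codons unchanged if possible.

Given your deadline, I would also order that region as a short fragment with unique 30 bp Gibson overlaps outside the repeat. You could amplify the remainder from a delivered variant, if one covers it.

Price and delivery will need confirming after the redesign is screened. Please send it with your order number and funding deadline this week, and check whether your funder requires invoicing or delivery by then.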